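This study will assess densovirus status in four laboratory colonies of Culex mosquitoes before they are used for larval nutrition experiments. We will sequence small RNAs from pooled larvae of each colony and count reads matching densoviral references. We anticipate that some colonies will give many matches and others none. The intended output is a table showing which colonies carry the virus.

Status will be assigned by RT-PCR on each colony's own material, including every colony without viral reads. In cultured Anopheles Mos55 cells, a densovirus-positive stock can lack detectable viral small RNAs although another stock yields them abundantly. Whole Culex larvae are a different system, so we take this as grounds to check empty profiles before relying on them.

RNA from each pool will be divided into untreated, DNase I and RNase A fractions to distinguish transcripts from co-purified viral DNA. Following random-primed reverse transcription, we will amplify two viral regions and a host ribosomal protein gene. A valid run will require the host target and known positive to amplify and the no-template reaction to remain blank. A transcript call will also require the DNase fraction to be blank without reverse transcriptase.

The table will give infection status and small RNA response in separate columns. Host microRNA counts will serve only as library quality checks. An empty library alone will be scored "undetermined," and a valid negative RT-PCR "not detected in sampled larvae." Colonies confirmed at both viral regions will be treated as infected at any read count.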